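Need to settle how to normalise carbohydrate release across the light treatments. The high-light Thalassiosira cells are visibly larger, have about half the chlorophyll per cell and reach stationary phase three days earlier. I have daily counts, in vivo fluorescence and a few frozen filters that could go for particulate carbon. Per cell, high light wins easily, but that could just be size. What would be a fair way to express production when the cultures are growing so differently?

Use carbon released per unit of cell carbon per day, comparing cultures in the same growth phase. That accounts for both size and timing.

- Run the filters for particulate carbon, with blanks, to get carbon per cell for each treatment, ideally in each phase.
- For each interval, divide the increase in dissolved carbohydrate carbon (40% of glucose-equivalent mass) by mean cell carbon per volume and elapsed days. Use the logarithmic mean during exponential growth.
- Report exponential and stationary phases separately, with growth rates and per-cell values alongside.

If the filters are too few, measure 30 to 50 cells per treatment and use biovolume, remembering that larger diatoms hold less carbon per volume. Avoid normalising to chlorophyll or fluorescence, which would inflate the high-light result.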